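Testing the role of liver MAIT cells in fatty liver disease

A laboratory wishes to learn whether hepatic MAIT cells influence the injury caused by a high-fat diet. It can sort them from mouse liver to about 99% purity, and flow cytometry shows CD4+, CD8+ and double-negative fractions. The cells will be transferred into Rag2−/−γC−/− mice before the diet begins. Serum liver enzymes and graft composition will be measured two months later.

Assigning all added injury to MAIT cells would overlook conventional T cells, which can grow from a trace into a sizeable minority in these hosts. Rejecting depletion because MAIT cells share CD4 and CD8 would be a second error. With lung grafts, brief early depletion clears the contaminants yet leaves eventual MAIT frequency and all three subsets largely intact. A population that later expands need not suffer lasting loss merely because it displays an antibody's target.

The evidence is narrow and does not cover liver, so begin with a pilot. Transfer 10^5 cells intravenously. Treat half the recipients intraperitoneally with 0.1 mg anti-CD4 plus 0.1 mg anti-CD8 on day 2 and on day 5 or 6 only. At two weeks or later, look for disappearance of tetramer-negative T cells, and compare absolute MAIT counts between groups. Compare subset proportions with untreated mice and the input, ruling out masking by residual antibody wherever staining is lost.

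If the graft is preserved, adopt the regimen and include an antibody-only group in the diet experiment.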